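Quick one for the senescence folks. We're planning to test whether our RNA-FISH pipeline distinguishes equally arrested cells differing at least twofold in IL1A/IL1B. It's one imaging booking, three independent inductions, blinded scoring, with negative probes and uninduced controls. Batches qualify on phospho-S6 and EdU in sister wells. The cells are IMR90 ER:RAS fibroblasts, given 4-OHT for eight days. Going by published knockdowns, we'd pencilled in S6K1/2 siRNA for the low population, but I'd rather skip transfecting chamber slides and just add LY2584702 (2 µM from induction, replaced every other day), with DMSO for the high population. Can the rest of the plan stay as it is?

Your pipeline test depends on the two populations really differing at least twofold in IL1A and IL1B RNA. The support for that difference comes from removing S6K1 and S6K2, whereas LY2584702 inhibits catalytic activity, leaves the proteins in place and may not suppress both isoforms equally. It could reproduce the knockdown effect on these transcripts, but that is a new assumption.

Regular replacement and the phospho-S6 readout cover an inactive or exhausted drug. EdU would reveal escape from arrest caused by treating from induction, and negative probes and uninduced cells establish background and induction. Yet all of these could look right while the treated cells still express nearly as much IL1A and IL1B as the DMSO cells. Phospho-S6 reports one kinase substrate, while these transcripts are driven largely by NF-κB and C/EBPβ and can vary independently of arrest. If the FISH then showed no separation, you could not tell an insensitive pipeline from an absent difference, and your only booking would be spent. Three inductions and blinded scoring would simply reproduce that ambiguity.

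Going straight back to siRNA would restore the transfection work without guaranteeing a twofold gap in your cultures either. What is missing is an independent measurement of the RNAs themselves, which costs a few more sister wells and about a day.

Use the inhibitor, but add day-eight RT-qPCR for IL1A and IL1B to batch qualification, and run the first induction early enough to change course before imaging. If both transcripts are at least twofold lower than with DMSO, with room for measurement error and comparable EdU, carry on with everything else as planned. If they are not, switch the low population to S6K1/2 siRNA against a non-targeting control, and hold those batches to the same threshold before they go on the microscope.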